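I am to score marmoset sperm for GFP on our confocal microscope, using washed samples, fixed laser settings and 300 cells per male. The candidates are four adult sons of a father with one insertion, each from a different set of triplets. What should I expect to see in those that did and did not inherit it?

I would be using where a label sits to say where it originated. Labels that persist and move make their sources seem more widespread than they are. Nuclear dye confined to one region of a tissue section can reach all the nuclei on wetting, probably as residual dye spreads.

My candidates may harbour a carrier sibling's blood cells, which might hand GFP to sperm, though that is unproven. So I cannot count on non-carriers being dark. On slim evidence, they can score substantially positive by cytometry, and I suspect microscopy would agree. Nor should carriers split neatly in half, since developing sperm share protein.

I will therefore assign status by PCR on sperm and on skin fibroblasts, depleted of blood cells by freezing, thawing and at least five days of reculture. I will predict 50% transmission only for males positive in both.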